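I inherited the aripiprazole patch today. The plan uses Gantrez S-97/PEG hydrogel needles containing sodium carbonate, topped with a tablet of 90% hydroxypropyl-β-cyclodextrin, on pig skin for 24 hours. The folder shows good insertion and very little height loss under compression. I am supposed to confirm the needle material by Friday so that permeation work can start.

I can't approve this from dry tests. Under so much cyclodextrin, Gantrez/PEG can shed its tips in skin within a day, so I need to qualify gel and tablet together. I'll add citric-acid-crosslinked PVA/PVP, the likelier survivor, and run both gels for 24 hours under our tablet and a version with glucose replacing cyclodextrin. The evidence is thin, so I'll look for myself, magnifying arrays and unwiped skin and counting missing tips. If breakage follows the cyclodextrin alone, I'll change the gel. Permeation only gets a say once removal is clean.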